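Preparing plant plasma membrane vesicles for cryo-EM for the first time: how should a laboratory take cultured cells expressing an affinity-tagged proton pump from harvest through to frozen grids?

I would isolate plasma membranes by two-phase partitioning, turn them inside out, and use the tag to enrich vesicles carrying the pump. This assumes a P-type ATPase with a cleavable cytoplasmic tag. Start with 50 to 100 g of cells and work at 4 °C.

1. Filter and rinse log-phase cells. Blend or bead-beat in two volumes of 50 mM MOPS pH 7.5, 330 mM sucrose, 5 mM EDTA, 2 mM DTT, 5 mM ascorbate, 0.6% PVPP and protease inhibitors. Include phosphatase inhibitors if activation state matters.

2. Filter through Miracloth, clear at 10,000 g for 15 minutes, and pellet microsomes at 100,000 g for 45 minutes.

3. Resuspend in 330 mM sucrose, 5 mM potassium phosphate pH 7.8 and 3 mM KCl. Partition two or three times in this buffer with 6.2% (w/w) each of Dextran T500 and PEG 3350. Dilute the final upper phase fivefold and pellet.

4. These vesicles are mostly right side out, hiding the tag. Evert them with 0.05% Brij 58 and wash it out, or use freeze-thaw cycles, which are less efficient but detergent-free. Sonicate briefly to reduce their size.

5. Bind to affinity resin, wash into 20 mM HEPES pH 7.0 and 100 mM KCl, and elute by cleavage. Leave out sucrose and glycerol, which reduce contrast.

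6. Concentrate to 0.5 ml, spin briefly, run on a Superose 6 Increase 10/300 in the same buffer and pool the void peak. This can improve contrast and distribution, probably by removing protease and small debris. The gain is uncertain for plant membranes, so also freeze some pre-column eluate at matched concentration.

7. Check enrichment by immunoblot, vanadate-sensitive ATPase activity and negative stain, then concentrate gently to 1 to 3 mg/ml protein.

8. Apply 3 µl to glow-discharged holey carbon grids at full humidity, wait 30 seconds, blot for 3 to 5 seconds and plunge into ethane. Freeze the same day if possible.

If the holes are empty, apply sample repeatedly or use 2 nm continuous carbon. If yield is limiting, capture directly from sonicated microsomes, accepting some internal membranes. Save a sample of every fraction to trace losses, and remember that a C-terminal tag can disturb the pump's autoinhibition and 14-3-3 binding.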